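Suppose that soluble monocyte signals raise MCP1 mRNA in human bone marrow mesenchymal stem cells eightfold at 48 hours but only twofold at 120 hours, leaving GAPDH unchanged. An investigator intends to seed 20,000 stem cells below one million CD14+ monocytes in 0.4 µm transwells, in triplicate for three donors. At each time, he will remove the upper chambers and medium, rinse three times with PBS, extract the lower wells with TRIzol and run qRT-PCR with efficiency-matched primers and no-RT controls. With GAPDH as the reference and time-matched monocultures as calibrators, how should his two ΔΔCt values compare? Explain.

Let's start with what we subtract. For each well, ΔCt is the MCP1 Ct minus the GAPDH Ct, and ΔΔCt is the coculture value minus that of the monoculture harvested at the same time. GAPDH is unchanged, so it corrects for RNA input, while the matched calibrator accounts for drift in baseline MCP1 as the cultures age. With near-perfect amplification, each doubling of MCP1 lowers ΔΔCt by one cycle.

Now we should ask whose RNA reaches the tube. Monocytes outnumber stem cells fifty to one and express both transcripts, so carryover could distort either term. They contain much less RNA per cell, however, and we would probably need thousands in the lower well to shift the result appreciably. A monocyte cannot squeeze its nucleus through a 0.4 µm pore, the inserts are removed before lysis, and three rinses clear most free RNA and debris. Barring a torn membrane or a spill, we are measuring stem cell RNA.

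Do we have enough of it? At roughly 10 to 20 pg per cell, 20,000 cells contain 200 to 400 ng. Even if we lose half during TRIzol extraction, that is ample for these two transcripts, and a general loss moves both Ct values together. The no-RT controls will reveal any meaningful genomic DNA contribution.

So we expect a ΔΔCt of about −3 at 48 hours, from −log₂(8), and about −1 at 120 hours, from −log₂(2). The earlier value is two cycles more negative. Both indicate induction, with the induction relative to matched monocultures being four times greater at 48 hours.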